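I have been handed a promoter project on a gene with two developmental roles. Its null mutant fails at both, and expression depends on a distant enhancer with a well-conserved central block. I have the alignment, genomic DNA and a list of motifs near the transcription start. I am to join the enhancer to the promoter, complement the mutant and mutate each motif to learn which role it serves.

My first decision is how much enhancer to take. The conserved block would be easy to clone and might give some rescue. But if it only just supports one process, losing a merely helpful motif could abolish that process, and I would wrongly call the motif essential.

So I will first build two unmutated constructs, one with a short enhancer fragment and one with several kilobases of native flanks. For each process separately, I will divide rescued transformants by transformants scored, since good rescue of one can hide poor rescue of the other. The mutations will go into whichever construct comes closest to wild type for both.

For Lotus NIN, the working choice is about 5 kb around the cytokinin-element core. That guidance rests on one locus, so I need my own length comparison here.

If a mutation removes both functions, I will retest it with a longer fragment and see whether either returns. Before writing that the gene absolutely requires a motif, I will also alter the endogenous site.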